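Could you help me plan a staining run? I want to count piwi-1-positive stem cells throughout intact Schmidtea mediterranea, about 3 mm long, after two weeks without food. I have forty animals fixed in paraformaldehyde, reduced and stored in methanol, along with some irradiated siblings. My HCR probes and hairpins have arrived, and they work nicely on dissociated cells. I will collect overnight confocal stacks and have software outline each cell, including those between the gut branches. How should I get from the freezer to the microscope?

Treat the animals with DEEP-Clear S1 and wash the probes out at room temperature. Dissociated cells label well unaided, but whole worms need help at depth. The customary proteinase K digestion improves penetration while barely brightening cells, and SDS helps with neither. S1 improves both, and adding protease gains nothing.

1. Rehydrate the animals and bleach them in formamide/peroxide.
2. Incubate in S1, which contains THEED, Triton X-100 and urea, for 30 minutes at 37°C. Do this even though the pigment is already gone.
3. Wash in SSCT (5× SSC with 0.1% Triton X-100).
4. Prehybridize for 30 minutes, then hybridize with 10 nM probes for two hours, both at 37°C. Overnight hybridization is unnecessary.
5. Wash four times for 30 minutes in HCR wash buffer at about 23°C. Expect roughly three times the signal that 37°C washes leave.
6. Rinse in SSCT, equilibrate in amplification buffer, and amplify overnight at room temperature with 60 nM of each hairpin.
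7. Wash in SSCT for over an hour. Post-fix in 4% paraformaldehyde for ten minutes, quench in 0.125 M glycine for ten minutes, and wash again.
8. Mount in ProLong Glass to prevent drift overnight. Fluoromount-G or 80% glycerol gives slightly more signal for short sessions. Avoid Scale S4, which abolishes HCR fluorescence, and skip further clearing with S2.

Cooler washes are less stringent, so stain your irradiated siblings and a no-probe control alongside. Both should lack stem cell signal.

The preference for S1 rests on one laboratory's work and concerns signal quality, so validate your counts. Inspect single deep planes, because maximum projections can hide a dim interior. Plot per-cell intensity against depth at fixed settings, then compare automated and manual counts between the deepest gut branches.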